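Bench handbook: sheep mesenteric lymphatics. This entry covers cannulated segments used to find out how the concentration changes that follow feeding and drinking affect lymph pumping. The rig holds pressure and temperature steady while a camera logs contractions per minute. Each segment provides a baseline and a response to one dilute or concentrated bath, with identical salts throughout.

1. Compare your glucose level with about 5 mM and choose one that preserves frequency, because excess glucose can inhibit contractions.
2. Set osmolarity with mannitol. Sorbitol can itself halve frequency in rat diaphragm, confounding dose with osmolarity.
3. Test the mannitol control against non-suppressive, glucose-only buffer at equal osmolarity, because sheep may differ. Record only for as long as they agree. Rat diaphragm allows roughly 20 minutes with 16.5 mM glucose.
4. Equilibrate without mannitol, because every minute in it, including baseline, spends that allowance.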